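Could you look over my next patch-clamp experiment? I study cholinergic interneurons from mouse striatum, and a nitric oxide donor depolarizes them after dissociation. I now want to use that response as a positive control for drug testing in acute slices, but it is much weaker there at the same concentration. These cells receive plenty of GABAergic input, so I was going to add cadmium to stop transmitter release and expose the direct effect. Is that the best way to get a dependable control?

Leave out the cadmium, and do not substitute low calcium. Both can reduce calcium-dependent NO production and silence calcium-activated potassium channels, which are NO targets in some neurons. You could lose the very response you want. First ask whether the slice's own NO has already used up most of that response.

1. Consider the sources. Striatum contains interneurons that express NO synthase, and their NO can reach your cell without a synapse. Dissociation removes this exposure.

2. Keep the donor concentration identical in cells and slices. Take interspike voltage just before delivery and at set times after it reaches the chamber, for example 30 seconds and 3 minutes.

3. Block synthesis in a separate set of slices. This is the decisive manipulation. A starting recipe, borrowed from snail ganglia, is 1 mM L-NAME and 100 µM 7-nitroindazole for one to two hours before recording. Vary the time until further incubation adds no response, and keep vehicle slices waiting equally long, since slices change as they age.

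4. Give the donor, which works downstream of the blocked enzyme. Subtract each cell's starting voltage from its later voltage, then compare inhibitor and vehicle groups with each other. A response that rebounds toward the dissociated-cell size suggests that endogenous NO was occluding it.

5. Look for a more negative baseline after inhibition, and see whether an NO scavenger produces one too. If nothing recovers, investigate residual synthase activity, penetration of the drugs, your GABAergic input, and changes caused by isolating the cells.

Support for this approach comes from limited work on a single snail neuron type, without direct NO measurements. A perfused slice may release too little NO, or lose it too quickly, for saturation to occur. Adopt the pretreatment for your positive control only if it restores the response in your own slices.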